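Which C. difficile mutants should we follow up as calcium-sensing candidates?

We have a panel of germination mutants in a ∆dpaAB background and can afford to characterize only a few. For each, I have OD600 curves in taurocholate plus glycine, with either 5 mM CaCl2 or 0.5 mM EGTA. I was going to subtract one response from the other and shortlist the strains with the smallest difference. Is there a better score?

That subtraction could discard the very mutants you want. A strain blind to the calcium signal may still germinate on glycine in your CaCl2 wells and still fail in EGTA, so it would look calcium-responsive. Germination appears to need low-micromolar calcium, probably as a cofactor, and your chelator removes that along with the signal.

Rerun the panel with untreated buffer and no added calcium as the reference. Score the response with millimolar CaCl2 minus that reference, relative to the parent, at a time before the curves plateau. Candidates germinate on glycine but gain little from added calcium. Use ∆cspC spores to account for settling, and confirm small drops by pro-SleC cleavage.

Assess the trace requirement on another plate. Run EGTA from 0 to 50 µM, concentrating on 2–10 µM. At the lowest dose that nearly stops germination, test no addition, EGTA, equimolar CaCl2, and both. Some rescue, without stimulation by calcium alone, supports a distinct requirement. Keep this out of your sensing score. Its target is unknown, and EGTA binds other metals too.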